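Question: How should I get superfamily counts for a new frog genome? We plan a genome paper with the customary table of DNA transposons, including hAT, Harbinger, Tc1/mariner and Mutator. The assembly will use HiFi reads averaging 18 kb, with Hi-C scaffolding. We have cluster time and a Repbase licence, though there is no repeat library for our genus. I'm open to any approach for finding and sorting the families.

Best answer: People will warn you about collapsed repeats, but reads of that length span most DNA transposons comfortably. I would put the effort into sorting, where standard pipelines name an unknown after whichever database record it resembles.

Resemblance tells you that two sequences are related. It cannot tell you that the first was correctly identified, so an old misassignment passes to each new relative, and then to every copy of that relative.

For you, the chain would run from a Repbase record to a frog consensus to all its RepeatMasker hits. One faulty record could swell a row or add a superfamily that isn't there, even with a de novo library. I can't say that this will happen in your frog, and I have no error rate for the other superfamilies. But Repbase's zebrafish Mutator entries attract thousands of hits without transposase evidence for the name, so start with that row.

Build your library, treat its labels as provisional, and verify each family against its supposed superfamily's catalytic domain before you count. Compare six-frame translations with trusted transposases, covering diverse Mutator clades plus hAT and P, and omitting the records you are testing. Use MUSCLE to profile-align candidates to a curated DDE alignment, looking for all three catalytic residues within their conserved blocks. Put doubtful but alignable candidates in a maximum-likelihood tree, and leave unalignable ones out. Target site duplications of 8–11 bp support a Mutator assignment but cannot establish it.

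Then give validated and unconfirmed hits separate columns. Where no family passes, enter "none confirmed", which allows for old elements that have lost the domain.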